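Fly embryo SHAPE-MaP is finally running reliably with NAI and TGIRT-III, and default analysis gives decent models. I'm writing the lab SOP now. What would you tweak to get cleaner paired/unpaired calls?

I'd first check the adenine signal and try normalizing A, C, G and U separately, calibrating against a known structure. With NAI and TGIRT-III, A can be the weakest reporter despite responding strongly in other SHAPE protocols, so a single scale can make unpaired As look paired. The gap may depend on the protocol, so measure yours by comparing treated minus DMSO mutation rates for each base before normalizing.

- Use 18S rRNA from deproteinized embryo RNA as the reference, and compare paired and unpaired reactivities for each base. Weak signal at accessible, unpaired As points to the assay. If a base shows little separation, treat it as missing data, since rescaling would only amplify noise.
- Retune the folding slope and intercept. The usual 1.8 and −0.6 kcal/mol were fitted to 1M7 data. Scan roughly 1 to 3 and −1.2 to 0, then test on a second known RNA to catch overfitting.
- Aim for at least 5,000 reads per position in both treated and DMSO samples. Mask primer sites and positions with DMSO mutation rates above about 2%, which catches many strain polymorphisms and natural modifications.
- Enter masked positions as −999, because zero counts as evidence of pairing.
- Report pairing probabilities, reserving confident calls for pairs above about 0.9 in both replicates.

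In the SOP, fix the embryo staging, RT conditions and software versions, and include the reference in every batch. If calibration doesn't improve the second RNA, keep the defaults and add DMS for ambiguous As and Cs.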